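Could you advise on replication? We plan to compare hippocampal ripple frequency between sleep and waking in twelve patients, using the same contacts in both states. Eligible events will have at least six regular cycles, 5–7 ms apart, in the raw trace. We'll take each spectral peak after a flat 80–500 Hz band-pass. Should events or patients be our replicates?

Electrode placement would be the usual concern, but using the same contacts takes care of it.

Before averaging, I would ask whether trimming a spectrum could have removed the peak being sought. When that happens, the surviving flank supplies a false maximum, which is how brief gamma bursts acquire ripple frequencies. It requires a true peak beyond the filter's edge, though. Your raw cycle spacing puts every eligible event at roughly 140–200 Hz, where a flat passband preserves the peak's position. Your filtered measurements will serve as they are.

Use patients as replicates, since events from one person aren't independent. Take each patient's median frequency in each state, and analyse the twelve paired differences, reporting their average with a confidence interval.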